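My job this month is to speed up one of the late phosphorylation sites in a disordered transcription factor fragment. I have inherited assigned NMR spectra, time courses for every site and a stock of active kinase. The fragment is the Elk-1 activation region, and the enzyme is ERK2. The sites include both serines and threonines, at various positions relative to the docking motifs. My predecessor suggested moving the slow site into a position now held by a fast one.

Is there any reason to distrust a change of position? There would be with JNK1 acting on sites about 13 to 43 residues downstream of a D-motif. There, serine versus threonine and the flanking sequence mostly decide the order, and moving a site within that range achieves little.

But my enzyme is ERK2 and my substrate is Elk-1. In this pair, position relative to the docking motifs does govern the rates, so the suggestion is sound and I will follow it.

I will exchange the slow site with a fast one, carrying each site's local sequence along and leaving the docking motifs intact. Then I will confirm the peak assignments and record the parent and variant with the same enzyme, substrate and ATP concentrations. I expect the relocated slow site to fill earlier. Since these sites compete for the kinase, I will follow all of them, as the others may shift too.

Reports on such ordering rules are mixed across labs, so that side-by-side time course will be my check that position works in this fragment.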